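Choosing negative controls for galactose-binding lectins

On antibody-lectin sandwich arrays, the nominally galactose-specific lectins ECL, GSL-1 and EEL can bind a yeast-expressed glycoprotein whose detected N-glycans are all high-mannose. A galactose-negative control that binds in this way inflates the cutoff and can hide real positives. Its signal can even exceed that of a galactosylated form with ECL and, as input increases, with GSL-1.

The binding occurs with SDS-denatured human GGT1 from Pichia pastoris X-33. Results differ between labs, and another protein, yeast strain or lectin lot may behave differently. The general principle holds regardless: lacking a lectin's textbook ligand does not guarantee a lack of binding.

One possible explanation is that these lectins cross-react with high-mannose N-glycans. They may instead bind something that N-glycan analysis misses, such as O-linked sugars or associated yeast material. Choosing controls by measured binding works in either case.

Check your own assay first. Run the intended negative control, a known positive and buffer alone in triplicate with each lectin. Use two or three inputs spanning your working range, and confirm equal capture with an antibody probe. The control passes if it stays at background while the positive binds.

If it fails, the first replacement to try is the test protein treated with a glycosidase that removes the lectin's ligand. Verify the digestion and put this material through the same check. If it passes, a reasonable starting cutoff is the mean of its replicate wells plus three standard deviations.

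The same binding could make a mannose-rich unknown look galactosylated. If your conclusion depends on that assignment, compare galactosidase, Endo H and mock digests, using β-galactosidase for ECL and α-galactosidase for GSL-1 and EEL. Signal loss with galactosidase points to real galactose, loss with Endo H alone implicates high-mannose glycans, and persistence after verified digestion points elsewhere.

Yeast material remains a valid negative control for lectins that do not bind it. DSL and PHA-E, whose ligands also contain galactose, do not bind this yeast form of GGT1 on arrays or blots. Any control already shown to give background signal with the same lectin lot, input and assay can be used as usual.

Decide separately for each lectin. If the control passes, use it and recheck with each new lot. If it binds, validate a replacement before setting a cutoff.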